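An electrophysiologist would naturally assume that a smooth calibration is a correct one. But when a dye's brightness is plotted against voltages computed with excessive sodium and chloride permeabilities, the voltage axis is squeezed. The points still line up, while the dye's sensitivity is exaggerated.

A brain imager may likewise trust a strong relation between frontal activity and an option's worth. However, people are surer of more valuable choices, and that activity also follows sureness. Unless confidence is rated and entered in the regression, worth can collect credit for both.

Both fits succeed by shifting a faulty assumption into a free coefficient. Apply this to the following exercise.

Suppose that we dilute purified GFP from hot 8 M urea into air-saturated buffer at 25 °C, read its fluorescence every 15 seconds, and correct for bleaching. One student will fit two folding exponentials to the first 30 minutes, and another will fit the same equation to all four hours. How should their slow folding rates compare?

Solution: Both students have prescribed the model's structure, leaving only its coefficients to accommodate anything unforeseen. The two-phase equation corresponds to the assumed permeabilities, and an unmodelled late rise to confidence. The longer record contains more of such a rise, so it should give the lower rate, though both may understate the speed of folding.

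You could not deduce that rise, and need to know that purified GFP can show one without deliberate reduction. It usually amounts to 10–20% of recovery at roughly 0.02 min⁻¹, probably because immature protein refolds and then matures. Give it its own exponential, with a free rate, in the four-hour fit. Separately, denature this variant with 5 mM dithionite, dilute into dithionite-free buffer, and fit its reoxidation. If the two rates agree within uncertainty, call the third phase maturation, and divide each folding amplitude by the sum of the first two alone.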